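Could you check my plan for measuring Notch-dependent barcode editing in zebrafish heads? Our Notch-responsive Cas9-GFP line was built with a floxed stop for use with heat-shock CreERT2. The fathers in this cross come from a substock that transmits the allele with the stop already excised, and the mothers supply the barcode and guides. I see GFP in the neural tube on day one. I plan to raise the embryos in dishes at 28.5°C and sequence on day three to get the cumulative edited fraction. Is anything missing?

A barcode can record a signal only in cells whose Cas9 has lost its stop cassette. When that depends on heat-shock CreERT2, a few shocks tend to leave most barcodes untouched, and it takes many short pulses in 4-hydroxytamoxifen to edit the majority. Your embryos inherit the excised allele, so every cell in a carrier is already unlocked. Heat and drug have nothing left to remove, and your plan can go ahead.

Raise the clutch at 28.5°C and sort it by GFP. On day three, extract DNA from individual heads, identify barcode carriers, and amplify and sequence the array. Include siblings lacking Cas9 as the unedited reference. Preserve small fragments during purification, calculate edited barcodes over mappable barcodes for each fish, and state how many could not be mapped.

For specificity, keep some siblings in a Notch inhibitor across the recording period and compare them with vehicle controls. Interpret your result as editing accumulated since the promoter first became active, which is the cumulative measure you want.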